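Can two experiments agree and both mislead? In neurons, blocking internal calcium stores may abolish a signal while blocking entry does nothing. Both results say that no calcium enters. Yet entry can be substantial, probably in the branches, when both readings come from cell bodies. Tests with a common blind spot cannot vouch for each other.

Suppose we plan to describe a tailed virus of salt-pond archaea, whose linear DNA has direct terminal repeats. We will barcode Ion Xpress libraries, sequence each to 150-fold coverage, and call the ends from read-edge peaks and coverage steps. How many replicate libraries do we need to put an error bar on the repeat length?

Every replicate looks through the same preparation, so its bias never appears as scatter. The library is our cell body, and the genome's tips are the branches. If they go unseen, we get a tight error bar around too small a number.

In phages, a reproducible Ion Torrent peak can stop about 75 bp short at just one end, for reasons unknown. For our virus that is grounds for checking, which no number of these replicates can do. Budget instead for two run-off Sanger reactions on virion DNA, primed outward from 150–250 bp inside each candidate. The signal should halve at an added A, with the terminus just before it. Meanwhile, quote a likely minimum length without an error bar.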